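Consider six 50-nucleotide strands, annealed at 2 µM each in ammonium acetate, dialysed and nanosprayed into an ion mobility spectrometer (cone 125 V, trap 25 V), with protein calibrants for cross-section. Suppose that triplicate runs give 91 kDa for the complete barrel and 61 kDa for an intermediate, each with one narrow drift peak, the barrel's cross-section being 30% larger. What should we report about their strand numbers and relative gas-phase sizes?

A 50-nucleotide DNA strand weighs roughly 15.3 kDa, so 91 kDa corresponds to six strands and 61 kDa to four. Residual adducts would have to contribute several kilodaltons to confuse either assignment, which is unlikely after dialysis and desolvation.

The accelerating voltages could unfold the ions and inflate their cross-sections. To distort the comparison, however, one species would have to expand appreciably more than the other. Partial unfolding usually gives broad or multiple drift peaks, whereas each species gives one narrow peak. Moreover, similarly compact objects scale in cross-section as mass to the two-thirds power, and (91/61) raised to that power is 1.31, matching the observation. Substantial differential unfolding is therefore unlikely.

Protein calibrants may bias absolute DNA cross-sections, but much of that bias should cancel in a ratio between similar ions measured under the same conditions.

The report should identify the barrel as a hexamer and the intermediate as a tetramer, with the hexamer's gas-phase cross-section about 30% larger, as expected for 50% more mass at similar compactness. The values should be labelled as protein-calibrated, with charge states and voltages given. They describe gas-phase ions, which may be more compact than the structures in solution.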